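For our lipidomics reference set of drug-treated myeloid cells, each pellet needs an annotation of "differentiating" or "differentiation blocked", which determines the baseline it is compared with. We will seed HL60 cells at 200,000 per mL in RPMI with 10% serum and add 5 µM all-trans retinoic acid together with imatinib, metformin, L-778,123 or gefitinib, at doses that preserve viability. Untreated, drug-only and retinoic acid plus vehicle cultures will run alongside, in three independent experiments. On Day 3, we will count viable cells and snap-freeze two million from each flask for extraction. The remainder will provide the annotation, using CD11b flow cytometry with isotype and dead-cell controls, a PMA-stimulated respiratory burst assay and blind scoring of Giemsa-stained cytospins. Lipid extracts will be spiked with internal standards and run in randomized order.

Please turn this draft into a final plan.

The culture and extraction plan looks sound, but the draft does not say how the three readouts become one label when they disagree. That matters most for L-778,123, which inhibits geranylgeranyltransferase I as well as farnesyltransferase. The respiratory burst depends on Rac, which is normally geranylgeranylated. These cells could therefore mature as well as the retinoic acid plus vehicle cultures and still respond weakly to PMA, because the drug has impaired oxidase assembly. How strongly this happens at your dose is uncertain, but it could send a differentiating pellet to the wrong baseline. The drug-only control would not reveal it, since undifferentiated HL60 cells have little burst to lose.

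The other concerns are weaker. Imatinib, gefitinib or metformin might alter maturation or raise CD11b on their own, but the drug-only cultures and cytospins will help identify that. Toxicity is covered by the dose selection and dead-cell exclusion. Before falling back on CD11b and morphology for L-778,123, I should put the same question to them as to the burst: do they need prenylated proteins? Lamins are farnesylated, and moving a marker to the surface involves prenylated GTPases, so both might be vulnerable. Principles cannot say whether that matters in practice. A small body of experimental data is what suggests that continuous treatment tends to suppress surface CD11b and nuclear lobulation along with the burst, while the granulocytic transcription program carries on.

The L-778,123 label should therefore rest on mRNA. Keep the planned harvest, set aside cells from each flask for RT-qPCR of ITGAM, ITGB2 and JAML, and normalize to stable references. Call the combination "differentiating" when the panel clearly exceeds untreated and drug-only levels in the retinoic acid control's pattern, and "differentiation blocked" only when that induction fails. As supporting evidence, wash both agents out of duplicate combination and retinoic acid control flasks at 24 hours, and check surface CD11b and burst on Day 3.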